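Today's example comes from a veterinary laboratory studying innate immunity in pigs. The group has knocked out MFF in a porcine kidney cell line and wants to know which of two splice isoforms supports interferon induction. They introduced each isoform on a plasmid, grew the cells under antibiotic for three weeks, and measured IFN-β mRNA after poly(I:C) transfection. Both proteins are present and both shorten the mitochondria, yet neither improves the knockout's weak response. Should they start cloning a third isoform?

The three weeks under antibiotic are what would catch a specialist's eye. These are stable wild-type add-backs, and stably expressed Mff can end up carrying too much phosphate at its AMPK site. Phosphorylated Mff is good at fission, but it is the unphosphorylated protein that helps MAVS cluster. Both isoforms might therefore be capable of signaling, and the bands and short mitochondria cannot tell us. Our knowledge here is thin and comes from mouse fibroblasts, so in pig cells you have to test the idea.

First, align each isoform with mouse Mff and find the counterpart of serine 146. Splicing moves the number, and you need to know that your phospho-specific antibody recognizes the pig site.

Second, put each complete coding sequence behind an N-terminal FLAG tag and lipofect the knockout, starting near 1.25 µg per well in six-well plates. Leave out the selection drug. Parental and knockout controls get the same mass of empty vector, and every group needs unstimulated wells, because plasmids can trigger interferon themselves.

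Third, allow about a day for expression, using a trial blot to refine the timing. Do not let the medium run down, because hungry cells switch on AMPK.

Fourth, transfect low-molecular-weight poly(I:C) at 1 µg/mL and measure IFN-β message around eight hours. Wait much longer and the normal response may sink toward the knockout's.

Fifth, and this matters most, compare phosphorylated over total MFF across the parental cells, the fresh transfections and the old lines. Include two-hour treatments with 2 mM AICAR and 20 µM compound C as your high and low markers.

Finally, credit an isoform with rescue if IFN-β rises above the vector control and MAVS becomes punctate. For lasting lines, substitute alanine at the site, accepting the loss of AMPK control, and carry wild-type, aspartate and vector lines alongside. A third isoform becomes worth pursuing if these two fail with normal phosphorylation.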